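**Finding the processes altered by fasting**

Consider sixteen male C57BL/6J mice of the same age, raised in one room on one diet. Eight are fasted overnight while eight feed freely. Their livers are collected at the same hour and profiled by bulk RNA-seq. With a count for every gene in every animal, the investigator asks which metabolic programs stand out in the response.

Eight animals per group would ordinarily justify gene-set enrichment analysis (GSEA) with phenotype permutation. With inbred animals, however, the similarity of replicates must be examined first.

Count variance is μ + αμ², with α denoting dispersion. When α is small, the signal-to-noise ratio, (μ1 − μ2)/(σ1 + σ2), rises with abundance. At an extreme α of 0.001, a doubling scores about 3 at 100 reads and 10 at 10,000. At 0.1, both score about 1. Because relabeled data lack the outsized values, a handful of plentiful liver transcripts can confer significance on an unremarkable set.

Estimate α with edgeR, and then display scores from median-of-ratios normalized counts in successive abundance bins of 1,000 genes. Progressive widening calls for preranked GSEA, with all expressed genes ranked by signed score, gene sets permuted, and the unweighted statistic chosen so that extremes cannot dominate. Level spread with α mostly above 0.1 permits the conventional analysis.

Which approach makes fewer errors overall remains unresolved, since the preranked test neglects correlation among genes. Corroborate central conclusions with a correlation-aware test such as camera.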